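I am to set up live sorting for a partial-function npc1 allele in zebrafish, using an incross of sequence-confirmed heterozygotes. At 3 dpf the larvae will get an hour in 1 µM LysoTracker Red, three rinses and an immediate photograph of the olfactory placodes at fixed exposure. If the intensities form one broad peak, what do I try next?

The obvious fear is that the cross contains no homozygotes, but both parents are sequenced, so about a quarter should be. I am more concerned that the photograph records only initial loading. Populations that fill with a probe about equally can still empty at very different rates, and a single early image misses that.

My one peak could therefore hide two groups, and I might wrongly dismiss this allele as too mild to sort.

Even npc1 nulls are barely brighter than siblings when freshly stained at 3 dpf. They are picked by placodes that remain bright after two hours without dye, probably a consequence of enlarged lysosomes. A weaker allele may retain less, so this needs testing. I will keep rinsed larvae in separate wells of clean egg water, dark at 28.5°C, with wild-type controls, and photograph them at one, two and three hours. Genotyping both bright and dim larvae should show whether any interval gives a clean sort without losing most of the mutants.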